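A total overstates the thing it is named after whenever something else feeds into it. I met this today while reading about gland RNA sequencing. Secreted peptides get ranked by reads across whole transcripts, but some genes, for unknown reasons, pile up reads in an untranslated tail. A scarce peptide can then rank near the top. The advice is to count only the coding region.

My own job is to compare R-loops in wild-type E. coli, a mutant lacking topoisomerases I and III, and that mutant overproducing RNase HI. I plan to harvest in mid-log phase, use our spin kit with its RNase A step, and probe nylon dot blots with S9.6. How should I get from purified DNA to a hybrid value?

My spot is a total too, so any unwanted contributor will raise it. Hybrids correspond to coding reads, and double-stranded RNA, which S9.6 also binds, corresponds to the tail. This RNA can outlast RNase A. It also happens to peak in the mutant and decline with extra RNase HI, so I could overstate accumulation and mistake the rescue for proof.

Unlike reads, my contributors cannot be sorted by position, so I need enzymes. I will digest paired 300 ng aliquots of each strain with about 2 units of RNase III for three hours at 37°C, including RNase H in one. After cleanup, I will spot equal amounts, check that the double digest is almost empty, and count only what RNase H removed.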